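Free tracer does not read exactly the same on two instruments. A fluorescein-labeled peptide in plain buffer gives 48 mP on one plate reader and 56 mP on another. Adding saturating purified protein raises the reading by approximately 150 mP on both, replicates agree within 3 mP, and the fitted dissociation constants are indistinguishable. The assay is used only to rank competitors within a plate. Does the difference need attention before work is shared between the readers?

No, the work can be shared as it is. An 8 mP offset between readers is ordinary and usually reflects a small difference in G factor, the correction for unequal sensitivity of the two polarization channels. The matching windows, tight replicates and indistinguishable dissociation constants show that both instruments report the same binding, and the offset will not change rankings within a plate.

A few routine habits are enough:

- Keep free tracer and bound, no-competitor controls on every plate, and calculate percent displacement from that plate's own controls.

- Read each plate entirely on one instrument with a saved protocol, and avoid pooling raw mP values between readers.

- Include one reference competitor on each plate, so that any later drift shows up in its IC50.

If matching raw numbers ever becomes useful, read about 10 nM free fluorescein in slightly alkaline buffer on both instruments, subtract buffer blanks, and adjust each G factor to give the same reference value, conventionally 27 mP. That is optional here. The comparison only needs revisiting if one reader's window shrinks, its replicates worsen or the reference IC50 values diverge.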